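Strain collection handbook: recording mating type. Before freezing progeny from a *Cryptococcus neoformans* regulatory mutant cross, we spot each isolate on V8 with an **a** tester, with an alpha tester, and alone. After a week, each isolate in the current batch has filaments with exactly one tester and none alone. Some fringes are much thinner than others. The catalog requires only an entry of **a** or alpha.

Reading mature fringes is standard, but it can misrank mutants, since repressor loss may give early filaments and a slim final fringe. Here only the compatible partner matters, so ordinary spots suffice.

1. Confirm that the solo spot is bare, to exclude self-filamentation.
2. Count any definite fringe as positive, because width does not determine mating type.
3. Enter the type opposite to the successful tester, since opposite types mate.
4. Repeat doubtful spots beside known strains as your own check, because labs report mixed fringe behavior in such mutants.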